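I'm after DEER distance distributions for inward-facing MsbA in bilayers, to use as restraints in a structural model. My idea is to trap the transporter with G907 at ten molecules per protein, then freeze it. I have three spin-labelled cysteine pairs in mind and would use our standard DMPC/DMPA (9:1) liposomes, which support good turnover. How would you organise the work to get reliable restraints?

Establish that the protein is inhibited before you call any distance a trapped-state distance. Good turnover in DMPC/DMPA doesn't mean your dose will work there. It takes about a 300-fold excess of G907 to cut ATPase activity substantially in those lipids, whereas tenfold reduces it in native-like POPE/POPG (4:1). You risk building your model from largely uninhibited transporters.

1. Put spin-labelled MsbA into both mixtures at the lipid-to-protein ratio intended for EPR.
2. Preincubate aliquots with solvent or a 10-, 100- or 300-fold excess, all for the same time at the same temperature.
3. Measure ATPase activity relative to each mixture's solvent control, and confirm your chosen dose on every cysteine pair.
4. Freeze treated and inhibitor-free samples in identical lipids. The activity assay establishes inhibition, while DEER must tell you the conformation.

Staying with DMPC/DMPA would mean checking for compound aggregation and bilayer damage, since neither has been ruled out at 300-fold. Unless something ties you to that mixture, collect your restraints in POPE/POPG at the titrated dose.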